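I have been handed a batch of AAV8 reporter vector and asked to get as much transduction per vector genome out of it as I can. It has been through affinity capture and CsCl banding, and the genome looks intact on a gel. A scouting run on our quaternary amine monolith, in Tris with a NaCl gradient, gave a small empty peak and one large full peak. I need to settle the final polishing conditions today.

My first thought is to shave off the tail and keep the rest. But that scouting buffer had no magnesium, so one peak tells me little. Some full capsids expose the negatively charged VP1-unique region (VP1u) and appear less potent. They have the same genome and density, so CsCl will have kept them. Without magnesium they largely overlap the main peak, where trimming cannot remove them cleanly. I need 10 mM MgCl₂ to separate them, since the customary 2 mM is unverified for AAV8.

My buffer A will be 20 mM Tris-HCl at pH 9.0, 10 mM MgCl₂, 1% sucrose and 0.001% poloxamer 188. B is the same plus 1 M NaCl. I will dilute the feed in magnesium-free A to keep conductivity low, but equilibrate and wash with complete A. Then I will run a linear gradient to about 250 mM NaCl and strip.

I expect empties, the main full peak and a late peak, in that order. If the last is unresolved, I will try small runs at 2, 5 and 10 mM. I will exclude it by elution position, because it can mix empty and full capsids and make A260/A280 misleading. The pool must be neutralized promptly, as days at alkaline pH make normal capsids elute later too.

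How will I know it worked? Each reinjected fraction should return at its original conductivity. I will probe intact particles with a VP1u antibody, using capsids heated at 60°C for 15 minutes as the positive control. I should not simply call the late material deamidated, because that difference is slight.

I should also promise little. Removing a genome fraction f with relative potency r gives a gain of 1/[1 − f(1 − r)], so losing a sixth buys 1.2-fold at best. Evidence for the potency deficit is thin, so I will compare fractions at several matched genome doses.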